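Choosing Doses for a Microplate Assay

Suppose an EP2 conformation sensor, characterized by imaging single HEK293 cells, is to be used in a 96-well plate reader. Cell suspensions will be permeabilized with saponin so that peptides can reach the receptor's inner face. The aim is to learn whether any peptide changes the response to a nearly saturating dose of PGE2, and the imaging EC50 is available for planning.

On an ordinary concentration-response curve, ten times the EC50 gives about 90% of maximum. Permeabilization, however, lowers agonist potency at EP2, and ten times the intact-cell value may give only about half. This happens even though a conformation sensor involves no signal amplification, and matching the buffer does not prevent it. Findings vary among laboratories, so the dose should be verified locally before any peptide is tested.

1. Divide one batch of cells into intact and permeabilized portions. Use the same buffer and albumin concentration, and measure both in the plate reader. Comparing a plate with earlier images would confuse the change of instrument with the change of preparation.

2. Record baselines, add PGE2 at ten times the intact-cell EC50, and let the signal settle.

3. Add a saturating dose and read again. Then add more, to confirm that neither sample responds further.

4. Measuring both responses from the original baseline, calculate for each portion: fraction of maximum = first response / saturating response.

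5. Confirm that the intact cells give about 0.9 or more. If they do not, recheck the starting EC50 and the dilutions before interpreting the other wells.

The permeabilized wells now determine the design. A fraction of about 0.9 means that the original range can stay. An almost flat trace calls for inspection of the raw baselines, because no amount of PGE2 will rescue a sensor that cannot respond.

A clear response with a low fraction calls for a new curve. An EC50 five to ten times higher is a reasonable first estimate for permeabilized cells, but it is too uncertain to serve as a correction factor. Run a series from 0.3 to 1,000 times the intact-cell EC50 in the permeabilized suspension, fit the whole curve, and select the dose for the peptide experiment from that fit.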